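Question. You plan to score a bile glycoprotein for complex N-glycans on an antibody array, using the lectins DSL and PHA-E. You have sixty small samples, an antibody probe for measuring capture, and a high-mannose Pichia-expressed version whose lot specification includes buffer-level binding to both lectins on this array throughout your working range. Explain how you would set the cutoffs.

Model answer. The convenient negative is a substitute material, which raises the question of whether it responds in the assay. A responsive baseline sets the bar too high, and true positives are lost.

Yeast glycoprotein can do this with the galactose lectins ECL, GSL-1 and EEL, possibly through mannose cross-reactivity. Its ECL and GSL-1 signals can even surpass those of a galactosylated form. Since this is seen in some laboratories and not others, binding should be checked for each lectin.

Here, the specification supplies that check. The error requires the control to bind the lectin in use, and this lot binds neither DSL nor PHA-E under these conditions. I would use it in replicate wells at capture matched to the samples, setting each lectin's cutoff at the mean plus three standard deviations.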